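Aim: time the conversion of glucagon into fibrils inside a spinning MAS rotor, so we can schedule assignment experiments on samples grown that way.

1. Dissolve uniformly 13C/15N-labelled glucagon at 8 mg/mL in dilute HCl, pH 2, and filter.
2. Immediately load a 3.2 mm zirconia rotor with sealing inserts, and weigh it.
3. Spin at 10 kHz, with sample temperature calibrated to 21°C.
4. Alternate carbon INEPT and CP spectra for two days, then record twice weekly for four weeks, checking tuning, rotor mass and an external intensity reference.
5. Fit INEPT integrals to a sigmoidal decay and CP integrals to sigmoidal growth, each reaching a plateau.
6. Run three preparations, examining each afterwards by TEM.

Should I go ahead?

A spinning rotor is also an ultracentrifuge. At 10 kHz, the inner wall experiences roughly half a million times gravity. Monomeric glucagon, at about 3.5 kDa, should develop only a moderate concentration gradient, whereas large oligomers and fibrils will collect at the wall. This could change nucleation and growth considerably relative to a still tube. However, the assignment samples will be grown under the same spinning conditions, so that effect belongs to the process being timed. Material at the wall also remains largely within the coil.

The two spectra need not account for all the peptide. INEPT detects mobile molecules and CP detects rigid ones, so species with intermediate motion could escape both. Fitting the curves separately accommodates this, because INEPT loss is not assumed to equal fibril gain. Sedimented nonfibrillar aggregates could contribute to CP, but the spectra will show whether beta-sheet shifts develop, and TEM will check the final morphology.

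Sensitivity is modest but plausible. A fill of roughly 30 µL contains about a quarter of a milligram of labelled peptide, enough for one-dimensional spectra with averaging, although assignment experiments will be slower. Filtration may remove some peptide along with existing seeds, but it will do so in the later samples too. Leakage, drying or probe drift could imitate conversion, and the seals, weighing, tuning checks and external reference address those possibilities.

Acidic glucagon at this concentration is likely to fibrillate over hours to days, which suits the dense early sampling. A later transition would be located only to within a few days, but that is adequate for scheduling, and four weeks should reveal slower maturation.

Go ahead as planned. The risk of a misleading schedule appears low, and confidence is fairly high for samples grown with the same rotor, concentration, temperature and spinning rate.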